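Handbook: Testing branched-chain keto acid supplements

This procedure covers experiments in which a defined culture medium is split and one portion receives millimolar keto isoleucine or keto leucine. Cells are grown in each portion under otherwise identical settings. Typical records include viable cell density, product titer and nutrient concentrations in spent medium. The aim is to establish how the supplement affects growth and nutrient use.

1. Determine riboflavin in every finished medium before use. This matters most, because around 10 mM keto isoleucine may leave less than half of it, and keto leucine may also promote its breakdown. That magnitude rests on little evidence. Thiamine cannot stand in for this check, as it forms adducts without appreciable depletion.
2. Target the intact vitamin, with a labeled standard or standard addition. Breakdown products may escape detection, and ion suppression can resemble loss.
3. Record pH, osmolality and keto acid concentration, since portions of one batch can differ in several ways.
4. Retest cell-free aliquots under real storage, feeding and incubation conditions. The loss rate is unknown, so these readings set your hold times.
5. Where differences exceed assay scatter, try separate keto acid feeding with light protection, or replenish riboflavin. Neither remedy is validated, so confirm the resulting concentration. Media that stay matched need nothing.
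6. Base uptake on each culture's own measured supply, minus what remains and what decays chemically. Using the control's supply books chemical loss as consumption.
7. Repeat the comparison with any missing riboflavin restored, because a response that disappears may reflect vitamin shortage.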